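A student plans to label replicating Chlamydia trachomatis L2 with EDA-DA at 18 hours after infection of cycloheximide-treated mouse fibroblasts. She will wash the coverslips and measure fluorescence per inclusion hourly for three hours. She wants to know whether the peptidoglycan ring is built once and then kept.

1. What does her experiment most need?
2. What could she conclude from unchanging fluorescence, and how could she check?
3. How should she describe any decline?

1. She needs a parallel chase with synthesis blocked by an MreB inhibitor. After 2 hours in 4 mM EDA-DA, she should wash and give matched coverslips 1 hour with or without 125 µM MP265. She should compare total signal per inclusion, as growth lowers the mean.

2. She could conclude only that the amount of wall label is maintained. Reusable label survives washing: the ring goes dark within an hour of MreB inhibition and relights after drug removal without more probe, even against excess unlabeled D-Ala-D-Ala. A ring undergoing replacement could thus look permanent. To check, she should wash spare inhibited coverslips and fix them after 30 and 60 minutes in plain medium. A rise demonstrates reusable label but does not establish how fast the ring normally turns over.

3. A drug-dependent decline might expose rapid normal replacement, or it might be breakdown set off by disturbing MreB. These chases cannot tell which, so she should call it loss under MreB inhibition.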